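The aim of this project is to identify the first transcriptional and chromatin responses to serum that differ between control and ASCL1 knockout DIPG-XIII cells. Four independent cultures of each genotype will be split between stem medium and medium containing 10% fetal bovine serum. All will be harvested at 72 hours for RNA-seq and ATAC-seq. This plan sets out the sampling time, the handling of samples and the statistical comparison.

The 72-hour harvest suits the aim. Short exposures mislead when the question is whether cells can sustain a stem-like population in serum, because controls and knockouts both attach at first and control spheres return only after weeks of increased death. That question calls for counts at four to five weeks. This project concerns the first RNA and chromatin responses, which appear within about three days in DIPG-XIII. A month-long culture would sample the survivors long after those responses began.

1. Each starting culture will be dissociated and divided between the two media at equal density. Both genotypes will be represented in every processing batch.

2. At 72 hours, floating and attached cells will both be recovered, using the same procedure for each genotype. Viability will be recorded, and matched aliquots will be taken for RNA and chromatin. Loss of ASCL1 will be confirmed in the knockout.

3. RNA reads will be counted by gene, and ATAC fragments will be counted over a common peak set. Library quality and agreement among replicates will be examined before testing.

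4. Counts will be fitted with a negative binomial model that accounts for library size and the pairing of samples from each starting culture. On the log scale, the effect of interest is (knockout in serum minus knockout in stem medium) minus (control in serum minus control in stem medium). This distinguishes an altered response to serum from a difference present in both media.

5. Genes and peaks will be reported with their effect sizes at a false discovery rate of 5%. Changes in accessibility will then be compared with changes in the expression of nearby genes.

The findings will be described as early responses to serum, with no inference about later sphere regrowth. All cultures will be harvested at 72 hours as designed.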